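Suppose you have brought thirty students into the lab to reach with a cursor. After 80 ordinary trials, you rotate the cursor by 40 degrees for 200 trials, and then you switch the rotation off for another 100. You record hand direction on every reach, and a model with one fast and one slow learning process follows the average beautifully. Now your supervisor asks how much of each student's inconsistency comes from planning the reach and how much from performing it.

Notice that the rotation arrives all at once. That drives the fast state far from zero, and its planning noise appears to grow with it. Hold the variances constant, and you may overstate execution variance by about half and miss most fast planning variance. Your beautiful average will barely change.

So write hand angle as y = x_s + x_f + v, the two states plus execution noise. Each state updates as x_next = ax + b(u − y + qv) + w, with its own retention a and sensitivity b. Here u is the required compensation, and q is the anticipated fraction of v. Give w variance s² for the slow state and s² + κ²x_f² for the fast one. Maximize each student's Kalman likelihood, keeping v in both equations.

Could large errors simply make execution sloppier? Fit that too, alongside constant noise. Subtract each noise-free trajectory, compute lag-one autocovariance in 21-trial windows, and compare the group average with simulations. Planning noise lingers, raising early autocovariance. Execution noise provokes opposite corrections, lowering it. That separates them more clearly than AIC, and you should check it, because the evidence is still modest.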